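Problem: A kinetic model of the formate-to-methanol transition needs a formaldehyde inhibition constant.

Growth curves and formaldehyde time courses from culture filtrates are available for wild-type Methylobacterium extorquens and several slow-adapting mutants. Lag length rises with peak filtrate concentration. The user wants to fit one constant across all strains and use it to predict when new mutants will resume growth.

Measure intracellular formaldehyde and viability in each strain before fitting anything. Some lagging mutants release severalfold more than wild type yet survive with a normal internal pool. A good fit to filtrate values could therefore assign inhibition to cells that are losing carbon.

Seed cultures, including wild type, near OD600 0.2 to secure enough material, and hold lanthanides constant. At intervals of two to three hours, plate for survivors and pellet 5 mL at 16,000 × g. Drain completely, saving the liquid for formaldehyde and formate assays. Bead-beat in a small, known volume of Tris-buffered saline, clarify, and quantify with Purpald and periodate at 550 nm against fresh standards. The model input is lysate concentration × resuspension volume ÷ combined volume of the harvested cells.

Consider an inhibition term where internal excess accompanies declining viability. Consider a loss term where both stay normal but external formaldehyde and formate rise. These assignments rest on limited, correlative evidence, so test predictions on fresh cultures. Do not extend them to added formaldehyde, which can reverse strain rankings.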